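Brisk oxygen consumption is easily mistaken for proof that artificial respiratory vesicles are making ATP. When the purified enzyme ETF:QO is added to finished vesicles, electrons reach oxygen but ATP synthesis is impaired, probably by a proton leak. However well an upstream step is measured, it cannot certify an outcome that has further requirements.

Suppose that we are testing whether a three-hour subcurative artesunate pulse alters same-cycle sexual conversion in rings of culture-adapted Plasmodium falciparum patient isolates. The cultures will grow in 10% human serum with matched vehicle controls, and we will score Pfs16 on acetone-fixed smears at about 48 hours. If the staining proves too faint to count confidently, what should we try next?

A brighter antibody would resemble a better oxygen electrode, sharpening the early signal while leaving the product, here a developing gametocyte, unmeasured. It could give us a convincing but false case for induction.

In rings pulsed with dihydroartemisinin, the Pfs16-positive fraction can grow within that cycle with no detectable growth in gametocyte numbers. The reason is unknown and the evidence narrow. Artesunate is converted to that compound, so suspect the same in these isolates, and change the readout before optimising the stain.

1. Choose a dose that most parasites survive in a parallel unblocked culture.
2. Treat on day 0, wash, and block multiplication with N-acetylglucosamine.
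3. Measure each arm's parasitaemia on day 1, before schizonts burst.
4. Count unmistakable gametocytes on day-4 Giemsa smears, and again later to catch delayed forms.
5. Calculate 100 × day-4 gametocytaemia / day-1 parasitaemia.
6. If the stain is repaired, compare treated-to-control ratios from both readouts, and label a rise confined to Pfs16 as unconfirmed.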